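A cold bath of 0.5% glutaraldehyde leaves much of a peptide-tethered enzyme still removable from its zeolite support. When a releasing solution lowers the particles' activity, the missing activity turns up in the liquid.

Cultured 293T cells also grip their support weakly. Rinsing them before a production run tends to make harvests smaller and less consistent, probably partly because the layer loosens. In either case, a low reading can mean that the source of the signal has departed.

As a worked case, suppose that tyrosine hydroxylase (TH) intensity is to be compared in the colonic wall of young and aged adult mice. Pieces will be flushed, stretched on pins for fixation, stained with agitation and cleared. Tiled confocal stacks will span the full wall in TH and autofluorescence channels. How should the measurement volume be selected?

Here the support is the submucosa, and its load is the outer muscle with the myenteric plexus. These can separate almost undetectably in neonatal intestine. Whether stretched adult colon does so needs checking, since unequal peeling could resemble nerve loss with age. Staining requires washes, so the cell grower's remedy of omitting them is unavailable, and the specimen must be inspected instead.

Working blind, generate a 3D surface of each piece from both channels. Peeling should appear as a step down to submucosa, which slices can confirm. Restrict the mask to wall with uninterrupted myenteric and submucosal plexuses, omitting mucosa. Next, view TH and excise axon bundles entering from outside, whose brightness would bias the result upward. Divide summed TH intensity by the retained volume, and compare the fraction excluded at each age.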